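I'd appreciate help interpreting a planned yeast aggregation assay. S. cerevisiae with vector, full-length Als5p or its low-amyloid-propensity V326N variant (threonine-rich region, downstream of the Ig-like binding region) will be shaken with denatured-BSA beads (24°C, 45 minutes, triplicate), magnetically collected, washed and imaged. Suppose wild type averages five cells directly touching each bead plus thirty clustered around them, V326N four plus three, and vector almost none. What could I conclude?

Let's draw a bead with two rings of cells. The inner ring reports adhesion to denatured BSA, and the outer ring reports cells holding on to other cells. From wild type to V326N, the inner ring barely changes, from five to four, while the outer falls from thirty to three. Per attached cell, we go from six recruited neighbours to fewer than one.

Could magnetic collection simply trap bystanders? The vector leaves almost none, and the mutant goes through the same collection with nearly as many anchored cells, so trapping is a poor explanation for a tenfold gap.

Could V326N just put less functional protein on the surface? The substitution lies outside the Ig-like binding region, and retained bead binding argues against gross misfolding or failed export. We should allow that limited room on a bead can mask some reduction in display. However, that reduction would have to nearly abolish clustering while sparing attachment, which makes it the less likely explanation. Surface immunostaining would check it.

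So we can conclude that Als5p mediates both attachment and aggregation, and that V326N strongly impairs cell-to-cell aggregation while largely preserving adhesion to denatured BSA under these conditions. That supports a role for the amyloid-forming sequence in building aggregates. The counts do not themselves show amyloid structure, so to extend the claim we would look for thioflavin staining and inhibition by amyloid-perturbing dyes in the wild type.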